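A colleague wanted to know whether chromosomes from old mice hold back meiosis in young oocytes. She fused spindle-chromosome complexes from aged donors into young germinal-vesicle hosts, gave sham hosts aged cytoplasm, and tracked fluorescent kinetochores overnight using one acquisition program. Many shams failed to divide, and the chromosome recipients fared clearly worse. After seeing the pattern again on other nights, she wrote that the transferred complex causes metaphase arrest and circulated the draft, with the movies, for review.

A fluorescence movie records how a cell behaves while being imaged, and manipulated cells may bear that burden less well than shams. A shared acquisition program therefore leaves open that filming enlarged or even created this gap. Such an effect would return every night, so repetition does not exclude it. The draft needs the following work.

1. Compare the filmed shams with the laboratory's usual incubator maturation rate. Their frequent failure suggests imaging or handling stress, though even healthy shams would not rule out sensitized recipients.

2. Most importantly, split both recipients and shams from each batch into filmed and unfilmed groups. Match reporter injection, fusion, medium and timing.

3. Score polar body extrusion in all four groups at the same hour. Check chromosome spreads, because a polar body does not prove segregation.

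4. Calculate the sham proportion dividing minus the recipient proportion under each condition. Subtract the unfilmed deficit from the filmed deficit to estimate how much depends on imaging. The standard error of that estimate is roughly the square root of the sum of p(1−p)/n across the four groups, where p is the proportion dividing and n the group size. Check agreement between batches.

5. Attribute any deficit that persists without filming to the transfer. If it disappears, and the confidence interval excludes a meaningful effect, report an imaging-dependent failure. In that case, keep some oocytes on the stage unilluminated to distinguish light from chamber conditions, then lower the exposure or fix the chamber and confirm recovery.

If she later uses metaphase I hosts, she should repeat the check, since sensitivity may differ by stage. Meanwhile, the draft should state that fewer recipients entered anaphase under live imaging and that they may be more sensitive to it. Her kinetochore tracks remain useful for describing orientation and segregation, provided she notes that the dividing oocytes are a selected subset.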